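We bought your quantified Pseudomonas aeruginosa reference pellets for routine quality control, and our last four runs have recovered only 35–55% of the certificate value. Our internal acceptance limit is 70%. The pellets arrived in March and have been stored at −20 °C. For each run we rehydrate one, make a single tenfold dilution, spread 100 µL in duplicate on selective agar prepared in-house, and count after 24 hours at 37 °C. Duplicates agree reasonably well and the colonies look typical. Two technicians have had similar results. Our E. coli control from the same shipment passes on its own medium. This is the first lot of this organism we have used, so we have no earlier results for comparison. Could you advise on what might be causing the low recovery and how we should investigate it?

The most likely cause is the selective agar. Certificate values are usually determined on nonselective medium, and freshly rehydrated P. aeruginosa is sensitive to agents such as cetrimide, so 35–55% recovery is plausible from a sound pellet. Please check the medium stated on your certificate. The E. coli result makes shipping damage less likely but does not test this agar.

We suggest spreading one suspension in triplicate on tryptic soy agar (TSA), your agar and, if possible, a commercial equivalent. Keep your usual diluent and timing, aim for 50 to 150 colonies per plate and count at 24 and 48 hours.

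- If TSA passes and both selective agars are similarly low, this is ordinary selective inhibition. Review your limit, as 70% is typically applied to nonselective media and 50% to selective media under ISO 11133.
- If only your agar is low, remake it, checking supplement concentration, pH, overheating and plate drying. If it contains triclosan (Irgasan) and you rehydrate or dilute in phosphate-buffered saline, also try LB broth for those steps, since time in that buffer can lower counts on triclosan agar, particularly with an LB base. Rehydrated pellets may respond differently, so run both liquids side by side.
- If counts recover by 48 hours, extend incubation where your method allows.
- If TSA is also low, check handling. Let the vial reach room temperature before opening, use the specified fluid and volume, dissolve and mix fully, and plate promptly. Confirm the calculation and that −20 °C matches the label, and avoid frost-free freezers.

Should TSA recovery remain below the certified range with a second pellet, please send us the lot number, raw counts and storage records so that we can investigate the lot and discuss replacement.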